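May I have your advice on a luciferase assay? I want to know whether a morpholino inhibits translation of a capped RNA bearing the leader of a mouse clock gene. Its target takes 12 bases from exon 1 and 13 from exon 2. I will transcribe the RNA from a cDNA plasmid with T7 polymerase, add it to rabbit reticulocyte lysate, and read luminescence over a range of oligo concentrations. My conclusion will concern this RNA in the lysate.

Most people would start with a concentration series and a control oligo, and that is the right approach here.

A target crossing an exon junction deserves extra attention when cells are making the RNA from an intron-containing gene. Limited evidence from Xenopus embryos shows that such oligos can cause intron retention, and targets inside internal exons can cause skipping in zebrafish and human muscle cells. Both outcomes need a pre-mRNA undergoing splicing. Your T7 transcript is copied from cDNA and goes straight into lysate, so there is no intron to retain and no splicing step to disturb.

1. Make one batch of capped RNA, remove the template, and check that the transcript is intact.

2. Choose an RNA input and incubation time at which the light signal still rises in proportion to input. Saturated reactions can conceal inhibition.

3. Mix equal amounts of RNA with each morpholino concentration, then add lysate. Prepare a matching series with a control morpholino, along with reactions containing no oligo and blanks containing no RNA.

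4. Test the same concentrations on a luciferase RNA lacking the target. This reveals any general inhibition of the lysate or the light reaction.

5. Run independent replicate reactions. Subtract the blank from every reading, and divide each morpholino value by the control-oligo value at the same concentration. One minus this ratio is the fractional inhibition, which you can plot against concentration.

6. Check that comparable amounts of intact RNA remain after incubation, so that accidental degradation does not explain a weak signal.

A later claim about the endogenous gene in mouse cells would call for genomic mapping and RT-PCR. For the present question, proceed without a splicing assay. If light output falls with concentration while the RNA stays intact and the controls are unaffected, report sequence-specific inhibition of translation.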